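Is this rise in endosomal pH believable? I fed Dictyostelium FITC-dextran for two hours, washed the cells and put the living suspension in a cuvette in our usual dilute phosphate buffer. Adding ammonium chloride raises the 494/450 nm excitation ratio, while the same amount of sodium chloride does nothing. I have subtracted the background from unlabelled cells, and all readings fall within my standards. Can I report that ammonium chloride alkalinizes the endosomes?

Yes. Convert the ratios with your calibration curve and report the change across independent cultures. Ammonia crosses membranes and takes up protons in acidic compartments, as your result suggests.

Buffer salt becomes a concern when these vesicles are isolated. Then, over about 25 mM monovalent ions can cause clumping and acid loss that ATP may not reverse, so one uses low-salt HEPES/Tris with 210 mM sucrose throughout, checking with a salt series because labs' findings vary. Your vesicles remain inside living cells, with their pumps supplied with ATP, so keep your present buffer.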